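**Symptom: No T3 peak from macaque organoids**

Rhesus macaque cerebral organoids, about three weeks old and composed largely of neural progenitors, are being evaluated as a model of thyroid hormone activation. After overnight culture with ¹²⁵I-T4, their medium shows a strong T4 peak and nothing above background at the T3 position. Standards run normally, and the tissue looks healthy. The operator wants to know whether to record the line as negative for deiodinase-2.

T3 reaches the medium only after being made, escaping deiodinase-3, and leaving the cells. Progenitors possibly hold on to it, so an absent peak cannot establish absent enzyme.

**Remedy:** Repeat the measurement on sonicated tissue. Start with 50–100 µg protein, fresh tracer, 1–2 nM T4, and 20 mM dithiothreitol. Include 10 nM unlabeled T3 to shield the product from deiodinase-3. Incubate beside tissue-free blanks for 1–3 hours at 37°C, then methanol-extract the entire reaction for chromatography.

**Confirmation:** These conditions need piloting in macaque tissue. Look for T3 formation that 100 nM T4 suppresses.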